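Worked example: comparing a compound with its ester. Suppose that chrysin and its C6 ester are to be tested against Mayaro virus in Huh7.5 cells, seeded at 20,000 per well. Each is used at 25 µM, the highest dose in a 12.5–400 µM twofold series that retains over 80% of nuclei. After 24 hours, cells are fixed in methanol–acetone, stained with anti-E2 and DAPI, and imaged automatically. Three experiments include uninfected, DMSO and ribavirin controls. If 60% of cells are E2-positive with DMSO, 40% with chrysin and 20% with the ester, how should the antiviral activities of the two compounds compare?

Let's start with what this assay relies on. Counting antigen-positive cells works best in an adherent, permissive monolayer, with compounds that leave the imaging alone. Huh7.5 cells fit, and although flavones can fluoresce weakly, methanol–acetone and washing should remove most of either compound.

We should also ask whether retained nuclei mean healthy cells. Dying cells can stay attached and make less E2, and 25 µM is only one dilution below a dose that fails our cutoff. But to explain the ester's result, hidden damage would have to stop two-thirds of the otherwise positive cells from making detectable antigen. Injury that widespread over 24 hours would usually reduce cell numbers or visibly shrink nuclei. Modest cell loss also matters little, because we score a fraction of the cells present. Toxicity could contribute, but is unlikely to reverse the ranking.

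So we calculate inhibition against DMSO: chrysin gives 1 − 40/60, or 33%, and the ester gives 1 − 20/60, or 67%. The ester is more active at 25 µM, giving twice the inhibition and leaving half as many cells E2-positive. A potency ratio would require dose–response curves.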